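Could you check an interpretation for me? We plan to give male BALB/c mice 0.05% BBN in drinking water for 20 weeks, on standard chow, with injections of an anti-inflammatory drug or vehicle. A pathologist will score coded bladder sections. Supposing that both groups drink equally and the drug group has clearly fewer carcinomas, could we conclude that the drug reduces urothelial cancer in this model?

The usual objection is that treated mice might swallow less carcinogen, but equal drinking answers that.

I would pause over letting one organ represent a lining that extends through several. If the host develops its tumors elsewhere along that lining, the count misses most of the disease. This happens, for unknown reasons, in female BALB/c mice on your regimen. Nearly nine in ten evaluable females have carcinoma of the renal pelvis or ureter by 17–20 weeks, which probably explains their frequent early deaths, while few have bladder cancer.

That pattern depends on sex as well as strain, however, and your mice are male. BALB/c males don't show it over this period, so the bladder is the right place to count. Score the sections as planned, and report that the drug reduced bladder carcinoma at 20 weeks.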